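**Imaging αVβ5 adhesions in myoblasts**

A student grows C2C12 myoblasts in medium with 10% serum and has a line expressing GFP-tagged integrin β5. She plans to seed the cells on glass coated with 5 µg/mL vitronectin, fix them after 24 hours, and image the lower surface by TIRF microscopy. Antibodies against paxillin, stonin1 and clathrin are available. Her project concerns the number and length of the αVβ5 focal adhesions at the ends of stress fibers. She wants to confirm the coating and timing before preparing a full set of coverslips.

Vitronectin and a one-day culture suit this experiment. The coating becomes a problem when the target is the large, interconnected αVβ5 network that lacks paxillin. In serum-grown C2C12 cells, such networks take about ten days to appear on vitronectin, so fibrillar collagen I, which gives them in one to three days, is the better starting point for that work. This student is measuring focal adhesions, which are what vitronectin produces at one day. She can proceed as planned.

1. Cover clean glass coverslips with vitronectin at 5 µg/mL, incubate as the supplier directs, and rinse without letting the surface dry.
2. Seed the cells in medium with 10% serum, sparsely enough that individual cell outlines will remain visible.
3. Fix all coverslips at 24 hours. Keep this interval constant, because the mixture of adhesions changes with time and small reticular adhesions appear at around four days.
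4. Permeabilize the cells and stain for paxillin and stonin1. The GFP tag reports β5, which is useful because reliable antibodies against the mouse protein are scarce.
5. Acquire TIRF images with the same illumination angle and exposure throughout, choosing cells with moderate expression of the tag.
6. Subtract the background and outline the paxillin-positive adhesions with one thresholding rule. Retain those that also contain β5. Integrin alone is insufficient, since it marks non-canonical adhesions as well.
7. Exclude any β5 structures that contain stonin1 and lack paxillin. These are non-canonical adhesions and do not belong in the count.
8. Record the number of retained adhesions in each cell and the length of each along its long axis. Summarize by cell, then by independent culture.

The clathrin antibody is not needed for these measurements. There is also no reason to prepare collagen or extend the culture, because the structures she wants should already be present the day after seeding.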